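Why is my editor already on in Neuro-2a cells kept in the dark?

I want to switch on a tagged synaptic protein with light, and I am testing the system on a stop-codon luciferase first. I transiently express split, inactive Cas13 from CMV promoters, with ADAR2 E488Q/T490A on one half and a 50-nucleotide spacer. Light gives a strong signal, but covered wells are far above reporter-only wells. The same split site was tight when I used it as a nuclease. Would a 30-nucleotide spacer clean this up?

Probably not by much. Your nuclease needed reassembly to work, whereas your editor carries an intact deaminase that is always active. When overexpressed, a hyperactive deaminase can repair the reporter without a guide, presumably at folded regions of the transcript. The targeting guide usually adds only a little. E488Q/T490A tends to raise both induced editing and leak, so don't count on T490A to keep it quiet.

1. Measure reporter alone (R), reporter plus deaminase half without guide (A), that mixture plus targeting guide (G), and the complete system in darkness (D) and light (L). Match deaminase expression and normalize to a control luciferase on the reporter plasmid.
2. Estimate unguided editing as A−R, the guide's contribution as G−A, and dark reassembly as D−G. These are approximate because the components can interact.
3. Repeat G with a non-targeting guide. Repeat A with the deaminase fused to an unrelated protein to check that Cas13 is dispensable.
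4. Tackle the largest term. If (A−R)/(D−R) is large, as I expect, compare wild-type and hyperactive deaminases and take the best L/D that still edits enough. This is the step most likely to help. Lower expression is also worth trying, although its benefit needs testing.
5. If G−A is substantial, redesign the guide. If D−G is substantial, revisit the split site or dimerizer.
6. Then tile spacer lengths and mismatch positions in light and darkness. Keep your 50-nucleotide spacer in the panel, because it may give better induced editing than shorter ones.
7. Report L/D as your dynamic range, since L/R overstates it. Confirm by sequencing RT-PCR products and dividing the guanosine peak by the summed adenosine and guanosine peaks.

The expectation that the deaminase dominates rests on transient overexpression with one reporter. Low expression, endogenous targets, self-assembling split sites, or split deaminases may behave differently, so repeat the controls on your synaptic transcript.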